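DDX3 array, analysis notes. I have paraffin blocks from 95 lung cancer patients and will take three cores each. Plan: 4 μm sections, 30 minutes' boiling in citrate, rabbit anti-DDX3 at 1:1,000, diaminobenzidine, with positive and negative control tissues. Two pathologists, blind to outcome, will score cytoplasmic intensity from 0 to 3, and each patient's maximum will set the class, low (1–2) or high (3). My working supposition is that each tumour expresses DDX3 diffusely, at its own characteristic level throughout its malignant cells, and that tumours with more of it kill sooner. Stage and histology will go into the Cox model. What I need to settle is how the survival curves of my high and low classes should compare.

The high class should have worse survival, with its Kaplan–Meier curve falling below the low class's, a shorter median and a hazard ratio above 1.

Taking the maximum could inflate scores in patchy tumours, but under my supposition all three cores sample the same level, so the maximum represents the tumour well. Blinding keeps outcome from influencing the scores, and occasional misclassification between 2 and 3 would narrow the gap without reversing it. Any tumours scoring 0 belong with the low class. The Cox model will show how much of the association is independent of stage and histology. With 95 patients, significance will depend on effect size and the number of deaths.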